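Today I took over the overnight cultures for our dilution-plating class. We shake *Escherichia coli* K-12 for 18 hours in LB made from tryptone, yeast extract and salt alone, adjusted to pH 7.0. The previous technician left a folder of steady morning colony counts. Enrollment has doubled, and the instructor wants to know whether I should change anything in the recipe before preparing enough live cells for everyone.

A morning count reflects how many cells grew and how many then survived in their spent medium. When growth makes that medium acidic, the best starting pH can lie well above the growth optimum. *Haemophilus influenzae* in supplemented brain-heart infusion is like that, with around four times the live cells at 18 hours if started at pH 9.0 instead of 7.5.

So will my cultures end up acidic? Our LB has no added sugar. Well-aerated *E. coli* lives mainly on amino acids in it and releases ammonia, so the broth turns alkaline by morning. There is no lasting acid load for extra base to offset, and adding some would only push the pH the way it already goes.

I'll stay at pH 7.0 and set up twice as many flasks, keeping the same fill volume so that aeration doesn't change. I'll plate my first batch as usual, multiply colonies by the dilution factor, and divide by the milliliters spread. If that agrees with the folder, we're ready.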